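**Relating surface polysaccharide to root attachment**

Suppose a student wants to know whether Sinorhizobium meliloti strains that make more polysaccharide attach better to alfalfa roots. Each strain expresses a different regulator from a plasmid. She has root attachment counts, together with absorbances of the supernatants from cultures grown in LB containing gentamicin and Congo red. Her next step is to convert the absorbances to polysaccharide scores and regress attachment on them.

The regression is meaningful only if the scores reflect binding, and hers may not. Gentamicin can precipitate Congo red, probably because the positively charged antibiotic pairs with the negatively charged dye. The precipitate sediments with the bacteria and is counted as polysaccharide. At ordinary working concentrations there is, in principle, enough antibiotic to pair with all the dye, so a real relationship could be badly obscured. Neither a matched blank nor the regression intercept can be trusted to absorb the error, since less dye stays available and each culture may affect precipitation differently.

She should therefore obtain new scores. Precultures are grown under selection, pelleted, and resuspended in antibiotic-free LB. All assay cultures and controls are then prepared without gentamicin, with cultures started at equal density. Following incubation and centrifugation, the percentage bound is 100 × [1 − (S − B)/C], where S, B and C are the A490 values of the sample, its dye-free counterpart and cell-free dye medium. Unequal growth calls for normalization to biomass.

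This precaution rests on a qualitative observation in liquid LB. She can test it by processing sterile dye medium with and without gentamicin and comparing the supernatants.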